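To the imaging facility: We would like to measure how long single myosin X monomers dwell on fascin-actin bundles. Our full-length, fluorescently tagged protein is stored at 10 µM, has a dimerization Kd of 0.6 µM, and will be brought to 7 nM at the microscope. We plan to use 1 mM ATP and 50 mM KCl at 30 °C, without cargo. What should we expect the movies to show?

Reply: Your protein will be stored on one side of its Kd and observed, moments later, on the other. A binding constant describes where a mixture eventually settles, but says nothing about how soon. Until then, the mixture partly reflects the tube it came from.

Your chains are 84% dimeric in storage and would be 2% dimeric once settled. Early movies could therefore contain up to forty times the calculated number of dimers, whose attachments you would wrongly credit to monomers.

Expect processive runs. Freshly diluted full-length myosin X supplies enough active dimers for a motility assay even without cargo, probably because they separate slowly, although their lifetime is unmeasured. Autoinhibition does not silence them all. On your bundles they should travel about 2 µm at roughly 660 nm/s.

Please record at 5–10 frames per second so that these three-second events are recognisable. We suggest counting runs per actin length per minute in unbleached fields, both in a fresh dilution and in one left standing before loading. If dimers are carrying over, the older sample should give fewer runs and be the better one for your dwell times.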